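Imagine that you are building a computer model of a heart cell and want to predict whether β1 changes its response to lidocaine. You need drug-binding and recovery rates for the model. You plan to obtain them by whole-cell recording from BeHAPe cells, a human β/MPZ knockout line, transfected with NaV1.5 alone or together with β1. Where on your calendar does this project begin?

It begins over a week before you patch, with a dish you will never record from. Your model needs rates, and those rates need stable seals. Resuspend BeHAPe cells in medium straight from the bottle, as you would most cells, and their membranes balloon into blebs. You then have nothing usable to patch and nothing to fit. Resuspend them in conditioned medium and they stay smooth.

So let that extra dish of BeHAPe cells become confluent in IMDM with 10% fetal calf serum, and give it seven more days. Draw off the medium, run it through a 0.22 µm filter, and put it in the refrigerator. You wash in it, you resuspend in it, and you replate in it, with or without β1.

If the shear of pipetting also raises blebs, as I think it does, a light hand will help further. Even then, do not count on a large concentration series. Pick the few lidocaine concentrations your model needs most, and set up the conditioning dish first.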